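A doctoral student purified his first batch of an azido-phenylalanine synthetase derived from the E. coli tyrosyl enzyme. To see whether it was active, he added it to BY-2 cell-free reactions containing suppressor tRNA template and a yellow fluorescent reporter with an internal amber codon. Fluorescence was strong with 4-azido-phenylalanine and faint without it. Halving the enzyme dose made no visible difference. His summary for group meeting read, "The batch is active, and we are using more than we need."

Neither claim follows from these wells, since every one received the enzyme. In BY-2 lysate, the azide and suppressor tRNA can produce reporter without it, most likely because native synthetases accept them both. An inactive batch could therefore give a bright signal that requires the analogue and ignores the dose. He needs to show an increase over a reaction missing only his protein.

The repeat should go as follows.

1. Split one master mix into replicate reactions with enzyme (C) and with matching buffer (H). Begin at 5 mM analogue and 25–75 nM PCR-generated tRNA template, with 1–5 µM synthetase in C. Alongside them, run an analogue-free reaction, a template-free blank and a reporter lacking the amber codon (R).

2. Keep using purified protein. Carrying over lysate that is still expressing synthetase can nearly abolish reporter production, probably through competition for the expression machinery.

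3. Deduct the blank from each value. Report C/R as overall suppression, H/R as suppression by the lysate alone, and (C − H)/R as the improvement due to the batch. Because the two routes share tRNA and ribosomes, that improvement measures neither turnover nor the proportion of product his enzyme charged.

4. Call the batch active only if C is consistently above H. Otherwise, it may be inactive or masked. If both values approach R, use less analogue or tRNA and redo the dose series with a zero point.

5. Test O-propargyl-tyrosine, provided his variant accepts it, again omitting enzyme and analogue separately. Incorporation without added synthetase has been reported only for the azide.

6. Examine the product by mass spectrometry or click labeling. This checks the residue, although it cannot reveal what put it on the tRNA.

Host charging is inferred from limited fluorescence data, and no tobacco enzyme has been identified. He should therefore measure H for each lysate, tRNA and analogue he uses.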